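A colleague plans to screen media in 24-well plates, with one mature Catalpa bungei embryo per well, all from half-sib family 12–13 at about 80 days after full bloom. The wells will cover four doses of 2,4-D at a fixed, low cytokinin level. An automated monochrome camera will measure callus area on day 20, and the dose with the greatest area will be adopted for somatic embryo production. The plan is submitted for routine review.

This screen would name a winner even if every culture were doomed. For this material, 2,4-D with scant cytokinin produces exclusively brown callus that fails under prolonged subculture, and an area measurement gives that tissue full credit.

The main revision is to the media. Fill the wells with MS plus 0.2 mg/L NAA and either 1.5 or 2.0 mg/L benzyladenine (BA). Either should give green callus in a little over half the explants, with more browning at the higher dose. Illumination for 16 hours daily is advisable, though not proven best.

Use color imaging or inspection by eye to report green, yellow and brown callus separately. Then follow compact green pieces through DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA in the light, and take the yellow-green ones on to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Only a few per hundred original explants are likely to become embryogenic.

I recommend dropping the 2,4-D series and area ranking, with 1.5 mg/L BA as the production default.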